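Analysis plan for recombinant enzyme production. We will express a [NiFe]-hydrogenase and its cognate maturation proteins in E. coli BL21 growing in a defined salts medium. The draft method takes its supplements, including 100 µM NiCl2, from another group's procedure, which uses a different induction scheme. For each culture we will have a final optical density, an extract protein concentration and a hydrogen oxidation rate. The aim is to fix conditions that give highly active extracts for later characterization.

The nickel concentration comes from a different expression system, and results on the best concentration disagree between laboratories. For Cupriavidus necator soluble hydrogenase under M9 autoinduction, 1 µM is sufficient, and 25–100 µM leaves activity unimproved or reduced. Its regulatory hydrogenase under IPTG induction gains up to 100 µM, with growth impaired only from 500 µM. The latter pattern has little replication and lacks a 1 µM comparison. Because enzyme, medium and induction all differ, the cause is unknown. We will therefore treat the dose as a variable.

**Design.** Triplicate cultures will receive 0, 1, 25, 100 or 500 µM NiCl2. All will use our production strain, medium and induction scheme, with identical harvest and lysis. The zero level shows how much activity depends on added nickel. The 1 µM level is essential, because a higher dose can beat zero while already lying past the optimum.

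**Outcomes.** Specific activity will be the rate, in µmol per minute, divided by the milligrams of extract protein assayed. Final optical density will measure growth. Good growth alone will not count as evidence of a good dose.

**Analysis.** We will plot both outcomes against dose, showing each culture along with the mean and standard deviation. Each higher dose will be compared with 1 µM as well as with zero, and differences will be judged against the spread among replicate cultures.

**Contingency.** Uniformly low activity will prompt checks of induction, iron supply, harvest time and lysis. We would also try co-expressing the nickel permease HoxN1. Its benefit is established for the C. necator soluble enzyme, so we would test it on ours with a complete new dose series.

**Decision.** If activity reaches its maximum or plateau at 1 µM, we will adopt 1 µM. If it continues upward, we will adopt the lowest concentration that delivers full activity with acceptable growth.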